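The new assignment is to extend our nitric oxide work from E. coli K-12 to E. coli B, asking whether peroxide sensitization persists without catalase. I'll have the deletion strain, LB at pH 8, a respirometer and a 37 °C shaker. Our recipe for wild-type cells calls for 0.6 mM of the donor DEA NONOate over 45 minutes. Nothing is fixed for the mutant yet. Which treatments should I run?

Copying the recipe would mean using an amount suited to a protein these cells don't make. That matters for any agent that works both for and against killing. With its biggest contribution removed, a smaller one can disappear beneath the protection that comes with a large dose.

Catalase-deficient K-12 behaves this way. Modest nitric oxide exposure arrests respiration and worsens peroxide damage, but 0.6 mM donor gives little net sensitization, perhaps because the excess captures iron. I don't know that B strains match, since the evidence comes from one background. If they do, the recipe would make a working pathway look absent.

I'll make low donor doses the centre of the design, opening with 0.06 mM and 0.5 mM H2O2. The respirometer will tell me the smallest dose that stops oxygen use in this strain, and I'll cover from there to about five times higher, retaining zero and 0.6 mM for comparison. Each gets 0, 0.25, 0.5 and 0.75 mM H2O2, shifted if 0.5 mM isn't roughly bacteriostatic. I'll call the result negative only if no pair kills more than its two single treatments predict.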